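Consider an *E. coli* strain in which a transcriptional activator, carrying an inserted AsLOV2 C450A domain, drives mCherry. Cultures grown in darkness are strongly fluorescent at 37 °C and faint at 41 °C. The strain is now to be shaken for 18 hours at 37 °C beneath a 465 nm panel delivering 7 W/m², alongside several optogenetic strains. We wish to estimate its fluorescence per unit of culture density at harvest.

Expect the activator to be largely off. Because C450A lacks the cysteine that forms the flavin photoadduct, one might predict full activity. The mutation can be trusted during brief handling, but hours of modest blue light can still produce lit-state behavior, even with good aeration. Flavin photoreduction is the probable cause.

Begin with the dose, which is irradiance multiplied by time. Here, 7 W/m² × 64,800 s gives about 450 kJ/m². Roughly 350 kJ/m² delivered over 16 hours is enough for switching, and the minimum is unknown. Since light and heat both give an off state, the thermal response suggests a first estimate of tenfold repression or more.

The evidence covers few constructs, so test this prediction. Grow the hybrid, the insert-free activator and an activator-free strain at 37 °C in darkness, 37 °C in light and 41 °C in darkness. Measure the liquid temperature to exclude lamp heating. Divide each strain's 37 °C dark fluorescence per density by its treated value. The hybrid should approach background while the insert-free activator stays high.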